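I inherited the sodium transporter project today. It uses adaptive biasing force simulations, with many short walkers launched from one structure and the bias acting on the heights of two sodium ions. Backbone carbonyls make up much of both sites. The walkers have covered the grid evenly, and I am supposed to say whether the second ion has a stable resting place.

Even coverage tells me little about side chains. One facing away from sodium could still steer its own carbonyl, and if it seldom turns, short walkers could wash out a real basin.

I'll inspect every site residue's torsions, walker by walker, for rare or occupancy-linked switches. Any suspect gets separate maps, each with one rotamer restrained and no samples shared between them. Their zeros will be independent. Then I'll profile that torsion with neither, either and both sites held filled, starting from each rotamer to test convergence. Whichever rotamer stabilizes two ions should gain population when both are present.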